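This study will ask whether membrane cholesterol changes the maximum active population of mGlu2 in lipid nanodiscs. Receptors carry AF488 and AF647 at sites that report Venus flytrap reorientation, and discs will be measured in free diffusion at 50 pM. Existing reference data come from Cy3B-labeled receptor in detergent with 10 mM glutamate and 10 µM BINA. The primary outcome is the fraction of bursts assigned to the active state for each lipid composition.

All AF488 samples will receive 1 µM BINA with 10 mM glutamate, at the original solvent fraction. We will not match the reference dose, because BINA generates fluorescent background at 488 nm, and events lost in that background cannot be restored computationally. In detergent, the lower dose permits burst detection and supports full reorientation when glutamate is saturating.

Two checks will precede data collection. First, because the background has been described only qualitatively on one setup, we will measure protein-free blanks with and without BINA at acquisition power. Rates must be well under 6 kHz, the approximate threshold for our 0.16 ms interphoton limit. Second, because saturation may differ in nanodiscs, we will compare active fractions at 1 and 10 µM in each lipid composition using a Cy3B reorientation sensor. Domain closure is unsuitable, as glutamate alone closes most domains. If no dose is both saturating and sufficiently dim, we will use Cy3B throughout.

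For each condition and channel, background rate times burst duration will be subtracted from raw counts. Comparisons between dye pairs will use state populations, with doses stated.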